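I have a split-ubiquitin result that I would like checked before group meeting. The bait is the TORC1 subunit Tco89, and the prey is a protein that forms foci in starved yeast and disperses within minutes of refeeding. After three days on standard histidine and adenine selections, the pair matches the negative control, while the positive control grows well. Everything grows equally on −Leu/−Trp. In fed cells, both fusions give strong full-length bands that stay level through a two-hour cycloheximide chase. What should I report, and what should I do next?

Growth in this assay arises when bait and prey meet in dividing cells, reassemble ubiquitin and release a transcription factor that activates the reporters. It can miss real binding when nutrients send one partner rapidly to the proteasome. That is the circumstance in which agar containing MG-132, with a little SDS for uptake, is worth pouring.

Your chase rules that out. Both fusions are plentiful and long-lived in fed cells, so dispersal of the foci does not mean that your prey is being destroyed. A proteasome inhibitor would have nothing to rescue and would disturb many other proteins. Rapamycin would only impair growth and perturb your bait.

Carry on with standard plates. Repeat with independent transformants, spotting tenfold dilutions from an OD600 of 1 beside both controls, and score each selection after three days at 30°C. If the pattern holds, report that no interaction was detected with these constructs. Then move the prey's tag to the other end, since geometry can prevent a signal, and try co-immunoprecipitation if you still have reason to expect binding.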